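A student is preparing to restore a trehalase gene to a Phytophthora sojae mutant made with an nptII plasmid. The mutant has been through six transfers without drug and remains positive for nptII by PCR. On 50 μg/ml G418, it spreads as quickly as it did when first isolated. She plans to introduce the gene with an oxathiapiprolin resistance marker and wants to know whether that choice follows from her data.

Colonies on G418 have two sources. With N viable protoplasts, a fraction t newly transformed, and a fraction b of the remainder surviving anyway, the expected count is Nt + N(1 − t)b.

Selection therefore requires b to be far below t. When resident nptII becomes fully silent, leaving neither transcript nor resistance, b approaches zero, and changing markers merely because the DNA remains is needless.

This mutant still grows at full speed on G418, so b is large and background would dominate. She should use oxathiapiprolin as planned, with the usual no-plasmid control.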